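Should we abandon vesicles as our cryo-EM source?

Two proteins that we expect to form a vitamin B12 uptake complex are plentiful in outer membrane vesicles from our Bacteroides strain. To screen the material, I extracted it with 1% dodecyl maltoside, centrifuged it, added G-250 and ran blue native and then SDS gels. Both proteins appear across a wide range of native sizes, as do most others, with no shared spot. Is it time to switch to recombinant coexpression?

That gel cannot settle the decision. When most proteins are spread out, the separation has failed, and an intact complex could be lying within the smear. Lipid dissolved along with the vesicles is a plausible reason, since centrifugation does not clear it.

Repeat the screen after washing. Add nine volumes of chilled native buffer containing 0.5% dodecyl maltoside to dye-free extract, then reduce it to the original volume using a 100 kDa regenerated cellulose centrifugal filter. Start near 3,000 × g and pause to mix. You can give part of it another wash at 0.1% detergent. Recheck the protein concentration, add G-250 to one quarter of the detergent percentage, and promptly load equal amounts beside untreated extract. That control is important, as experience with this remedy covers just one species.

If the two proteins now form tight spots in one column, vesicles remain a reasonable source to pursue. If they still trail, try a glycerol gradient containing detergent before you start cloning. Should either disappear, look for it in the filtrate.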